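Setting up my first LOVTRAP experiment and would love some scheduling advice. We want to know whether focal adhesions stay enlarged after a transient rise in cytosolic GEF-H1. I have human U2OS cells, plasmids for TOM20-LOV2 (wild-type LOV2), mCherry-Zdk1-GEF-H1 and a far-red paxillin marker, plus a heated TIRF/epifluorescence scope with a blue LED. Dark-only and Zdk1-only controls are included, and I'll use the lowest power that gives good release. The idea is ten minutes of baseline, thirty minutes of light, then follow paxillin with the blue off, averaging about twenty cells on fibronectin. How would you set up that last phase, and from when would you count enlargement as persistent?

Wild-type LOV2 returns to its dark state over tens of seconds in warm cells, so it is tempting to treat the input as finished a few minutes after the blue goes off. Suppose adhesions are still large fifteen minutes later. What else would look like memory?

GEF-H1 might still be outside the trap. It binds microtubules and other partners, and the released fusion must leave those sites before mitochondria can recapture it. Although microtubule-bound GEF-H1 is largely inhibited, it could form a reservoir that keeps feeding the cytosol. Your dark-only cells never undergo that release, and Zdk1 alone lacks those interactions, so neither control times this return. Slow recapture is only a risk, but it would mimic exactly the result you want.

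Even with prompt recapture, adhesions take minutes to tens of minutes to turn over, so early enlargement could simply be ordinary relaxation. Could imaging keep the trap open? Excitation at 561 nm and in the far red lies outside LOV2's activating range, so both of your markers are safe to follow.

Conversely, suppose the average falls straight back to baseline. Bleaching could shrink thresholded adhesions, but identically imaged controls would reveal that. Weak release would already be apparent during illumination. A clear enlargement followed by reversal relative to controls would therefore be a useful answer.

I would follow paxillin by TIRF every minute or two for about ninety minutes, and record mCherry by epifluorescence in the same cells, during baseline and illumination, every fifteen seconds for the first five dark minutes, and then with each paxillin frame. Set each cell's time zero when its bleach-corrected signal away from mitochondria returns to its baseline range, and align cells on that before averaging. If this takes only a couple of minutes, your clock barely shifts. If it never happens, report incomplete recapture and leave that cell out of the persistence claim.

Count enlargement as persistent when it still exceeds baseline and controls thirty minutes after measured recapture, treating that as a working cutoff and showing the whole decay curve.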